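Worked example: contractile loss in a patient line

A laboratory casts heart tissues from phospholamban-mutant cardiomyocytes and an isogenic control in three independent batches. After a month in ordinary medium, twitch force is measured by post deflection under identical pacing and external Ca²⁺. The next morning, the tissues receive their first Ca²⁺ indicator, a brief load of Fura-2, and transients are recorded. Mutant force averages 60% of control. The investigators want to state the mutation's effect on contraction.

The direct comparison is appropriate. An indicator can distort a force deficit when it buffers Ca²⁺ during culture, as sustained GCaMP expression does, because it may help mutant tissue while weakening controls. These tissues met their indicator only after force had been recorded, so it cannot have affected that measurement. Calculate the deficit as 1 − (mean mutant force / mean control force), which gives 40%. Report it with the absolute forces and a confidence interval that accounts for batch. No additional arms are needed.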